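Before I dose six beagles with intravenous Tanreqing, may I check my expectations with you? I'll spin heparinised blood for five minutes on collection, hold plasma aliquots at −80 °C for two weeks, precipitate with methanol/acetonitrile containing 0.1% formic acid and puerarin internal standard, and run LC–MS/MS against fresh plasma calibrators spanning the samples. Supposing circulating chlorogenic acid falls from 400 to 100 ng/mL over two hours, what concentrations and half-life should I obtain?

Your fresh calibrators won't share the samples' history, so I first considered loss before extraction. Chlorogenic acid is an ester and a catechol, and it can hydrolyse, isomerise or oxidise at plasma pH. However, dog plasma has little carboxylesterase activity, a five-minute spin allows little time for chemical decay, and two weeks at −80 °C is mild storage. The acidic precipitant then protects the extract. Even a uniform 10% loss would give 360 and 90 ng/mL and leave the half-life unchanged. To shift it by a tenth, recovery would have to differ by roughly 15% between the two samples, which is unlikely with prompt freezing and cold thawing.

The other difference is that dosed dogs carry the rest of Tanreqing. Its honeysuckle component can contribute neochlorogenic and cryptochlorogenic acids, which share chlorogenic acid's mass and some fragments, and would inflate the result if they co-eluted. An ordinary acidic reversed-phase gradient can separate them, and nothing you describe suggests yours won't. An injection of diluted dosing solution will confirm that. Puerarin comes from kudzu, which isn't an ingredient, so the dose shouldn't add to your internal standard. Plasma calibrators should also account for ordinary extraction loss and ion suppression.

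You should therefore obtain about 400 and 100 ng/mL, within normal assay error of roughly 10 to 15%. A fourfold fall is two halvings in two hours, giving a half-life of about one hour and a rate constant of 0.69 per hour. That describes the interval you sampled, and it is also the terminal half-life if both points lie after distribution is complete. I would go ahead as planned.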